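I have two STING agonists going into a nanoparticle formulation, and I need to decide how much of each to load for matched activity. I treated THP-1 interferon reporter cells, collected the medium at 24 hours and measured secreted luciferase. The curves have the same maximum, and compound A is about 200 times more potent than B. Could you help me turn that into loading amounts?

Secreted luciferase records everything the cells have done since dosing, so its EC50 belongs to a particular exposure time. A slow agonist can keep gaining apparent potency after a fast one has settled. Your 200-fold gap could be more than tenfold different at another time, and the loading would inherit that error.

Before formulating, run full curves at 8 and 24 hours in independent, matched experiments. Leave room in the dilutions for a 100-fold shift, and confirm both plateaus at 8 hours. Calculate R = EC50_B / EC50_A at each time and test whether log[R(24)/R(8)] differs from zero. Also follow STING phosphorylation, normalized to a loading control, over the first several hours at each compound's EC80. Record which readout defined those doses.

If R holds steady, use it as a starting ratio for that window. If it moves, add times, report each ratio separately, and try loadings that span the ratios relevant to your expected exposure. Then test the finished particles, since their release rate also affects timing.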